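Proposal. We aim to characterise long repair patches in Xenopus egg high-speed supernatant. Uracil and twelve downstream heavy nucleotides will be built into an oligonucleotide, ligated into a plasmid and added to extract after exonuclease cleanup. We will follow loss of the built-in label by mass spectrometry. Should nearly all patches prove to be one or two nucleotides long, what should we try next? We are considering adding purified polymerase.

Review. Dilution by the extract's own dNTPs is the obvious worry, but it cannot hide synthesis when you measure loss of label already in the strand.

I am more interested in the state in which construction leaves the DNA. When an activity seems missing, its machinery may be present but fail to engage a substrate presented in that particular shape.

Ligase will leave your plasmid relaxed, and egg extract makes very few long patches on such circles. You could blame a shortage of polymerase and spend months supplementing an extract that was already capable. With negative supercoils, around two patches in three exceed two nucleotides, probably through a change in which proteins bind before cutting.

Make gyrase your first follow-up. Treat half the cleaned plasmid with the enzyme and ATP for roughly three hours at 37°C, alongside a mock-treated half. Phenol-extract, precipitate, verify the supercoils on a gel without intercalator, and compare the two in the same extract. If patches remain short, try a downstream sequence poorer in GC and a second extract concentration before adding any protein.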